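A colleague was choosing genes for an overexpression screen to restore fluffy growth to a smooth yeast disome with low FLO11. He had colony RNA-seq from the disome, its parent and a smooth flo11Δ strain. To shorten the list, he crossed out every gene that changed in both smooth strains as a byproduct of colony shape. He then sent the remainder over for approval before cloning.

These profiles combine responses to shape with responses to whatever altered it. Shape can contribute very little, whereas deleting FLO11 shifts many genes, including its regulators TEC1 and MGA1, and imitates aneuploids that repress it. His filter may therefore discard good rescue candidates.

He should profile two cis3Δ isolates alongside the others, checking for smoothness and largely preserved FLO11, because this control is supported in only one background. He should set aside only genes that change comparably in all smooth strains. Those shared with flo11Δ alone belong back on the cloning list.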